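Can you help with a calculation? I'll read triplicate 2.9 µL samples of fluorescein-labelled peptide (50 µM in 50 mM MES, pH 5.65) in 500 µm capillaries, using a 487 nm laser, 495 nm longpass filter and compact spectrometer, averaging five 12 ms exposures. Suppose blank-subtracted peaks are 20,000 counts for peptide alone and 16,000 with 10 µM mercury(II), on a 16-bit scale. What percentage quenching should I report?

Quenching is the fractional loss of blank-subtracted signal, so the calculation holds provided counts track fluorescence. A compact spectrometer could understate quenching if the brighter peak were clipped, but 20,000 counts is only about 30% of the 65,535 available, leaving ample room for an ordinary blank. The 4,000-count difference should also be far above detector noise, especially after averaging five exposures.

The small volume doesn't hide anything either. A 2.9 µL sample fills about 15 mm of a 500 µm bore, enough to cover a focused laser spot, and the shared geometry cancels in the ratio. The short path actually helps, keeping the absorbance of 50 µM fluorescein to roughly 0.1 or less at this pH.

The calculation is therefore 100 × (20,000 − 16,000)/20,000, corresponding to F/F₀ = 0.80. Alongside the standard deviation from your triplicates, report 20% quenching at 10 µM mercury(II).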